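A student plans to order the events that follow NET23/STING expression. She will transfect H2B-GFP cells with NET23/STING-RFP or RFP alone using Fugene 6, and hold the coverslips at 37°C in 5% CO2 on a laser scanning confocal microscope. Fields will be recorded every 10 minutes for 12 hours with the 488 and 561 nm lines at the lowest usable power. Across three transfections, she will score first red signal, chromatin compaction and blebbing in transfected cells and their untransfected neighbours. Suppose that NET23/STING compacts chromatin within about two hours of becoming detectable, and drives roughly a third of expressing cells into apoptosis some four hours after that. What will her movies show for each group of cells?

Cells expressing NET23/STING-RFP will turn red first, then show brighter, clumped H2B-GFP within about two hours. Roughly a third will bleb and fragment their nuclei around six hours after the first red signal, while the rest show compaction without blebbing. Cells that turn red in the second half of the recording will generally not reach apoptosis before it ends. RFP-only cells will turn red but keep normal chromatin, and they and the untransfected neighbours will go on dividing, with only occasional background death.

Could the repeated laser exposure cause the apoptosis? About 72 scans at minimal power, ten minutes apart, are a light dose that cells held at 37°C in CO2 normally tolerate. Neighbours receive the same illumination, and RFP-only cells carry both fluorophores, so light damage would appear in those groups too. The events are also timed from each cell's own onset of expression, rather than from the start of imaging.

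The movies will therefore give the order as expression, then compaction, then apoptosis in a subset.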